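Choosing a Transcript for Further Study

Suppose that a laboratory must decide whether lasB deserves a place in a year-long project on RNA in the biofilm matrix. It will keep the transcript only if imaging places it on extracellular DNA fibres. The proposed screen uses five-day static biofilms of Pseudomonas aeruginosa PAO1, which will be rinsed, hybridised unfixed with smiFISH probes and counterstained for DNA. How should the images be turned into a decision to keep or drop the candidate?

The detail that matters is that the fibres would still be intact when the probes arrive. In mature static PAO1 biofilms, intact fibres give no lasB signal, whereas partly digested fibres do. As planned, the screen would reject lasB because of its preparation. Digestion probably exposes mRNA held in complexes with DNA, although that explanation is unproven.

Run the screen as follows.

1. Grow parallel five-day biofilms, and leave them unfixed and unpermeabilised. Reserve one as an undigested reference.
2. Treat the others with 0.1 mg/mL bovine pancreatic DNase I for 30 minutes at 37°C, then rinse. This is the decisive step, raising probe intensity about fivefold. Fibres remain visible, though sometimes fainter and more fragmented. Stay within 0.05–0.1 mg/mL, because you need fibres left to score.
3. Equilibrate all samples in fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
4. Hybridise overnight at 37°C with primary probes pre-annealed to fluorescent FLAP oligonucleotides. Give one digested sample sense-strand probes, and give the remaining samples antisense lasB probes.
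5. Wash, and stain with 2 µM TOTO-1 for 15 minutes.
6. Image everything at identical settings, adjusting contrast on fibres rather than dead cells. Measure probe intensity and its overlap with the fibres.

Do not demand complete overlap, since only up to about half of the signal is expected to colocalise with extracellular DNA. Do examine the sense control, because digestion might expose single-stranded DNA from the lasB gene itself. Scrambled probes and FLAP-only samples cannot reveal binding to that DNA. If sense and antisense probes label fibres about equally, the signal cannot be reported as mRNA.

Base the project decision on the digested samples, and keep lasB if their antisense labelling of fibres clearly exceeds the sense labelling.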